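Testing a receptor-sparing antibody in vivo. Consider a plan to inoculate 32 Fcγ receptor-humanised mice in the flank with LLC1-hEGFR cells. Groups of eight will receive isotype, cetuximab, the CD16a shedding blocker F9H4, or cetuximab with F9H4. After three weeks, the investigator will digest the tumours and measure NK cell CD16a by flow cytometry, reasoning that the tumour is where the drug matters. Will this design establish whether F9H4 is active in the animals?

As written, the design is likely to make an active blocker look like a failure. Cetuximab causes CD16a loss on circulating NK cells in these mice, and F9H4 prevents it. Within the tumour, however, the two together lower CD16a on both NK cells and macrophages. They nevertheless inhibit tumour growth. The essential amendment is to examine blood at the same harvest.

The four groups of eight can stay. Give 0.1 mg of each antibody by intraperitoneal injection on days 5 and 6 after inoculation, and then once a week. Record tumour size throughout, and collect both tissues on day 21.

Label the cells for viability, CD45.2, CD3ε, NK1.1, CD49b and human CD16. The detecting clone must bind in the presence of the blocker, so use 3G8 only if it is compatible. Gate live CD45.2-positive, CD3ε-negative cells bearing NK1.1 and CD49b, and express the CD16a-positive cells as a percentage of that gate, separately for each tissue.

Begin the analysis by confirming that blood values are lower with cetuximab than with isotype. Then test whether adding F9H4 prevents the decline. Keep to NK cells, as blood monocytes may show no decline at all.

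Each measurement answers its own question. Blood rescue indicates systemic activity, tumour staining shows how much receptor the infiltrating cells display, and growth shows efficacy. Neither stain proves that cleavage has stopped or continued. To test cleavage directly, expose surface-biotinylated human NK cells to 5 ng/mL PMA for 4 hours, with and without 10 μg/mL blocker, and measure released CD16a.

Why the tumour values fall remains uncertain. Before resting a conclusion on them, subject blood aliquots to the same digestion with and without an ADAM17 inhibitor. Repair the processing if it reduces CD16a or removes rescue, and otherwise examine blocker occupancy in the tumour.

The investigator should proceed with blood added, and should not reject F9H4 for low tumour staining alone.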